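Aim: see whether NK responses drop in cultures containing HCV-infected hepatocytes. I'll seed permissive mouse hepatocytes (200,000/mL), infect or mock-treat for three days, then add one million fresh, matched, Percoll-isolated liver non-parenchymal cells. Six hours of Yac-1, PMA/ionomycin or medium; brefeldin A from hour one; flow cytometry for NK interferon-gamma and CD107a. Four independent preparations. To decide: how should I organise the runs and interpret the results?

The useful comparison is within each preparation, because splitting one cell suspension between infected and mock wells equalises its starting composition and isolation stress.

Monocytes, dendritic cells and lymphocytes could respond to infection and then alter NK activity, so their influence need not cancel. However, the aim concerns cultures containing infected hepatocytes, and indirect suppression would count. Sorted NK cells are needed only to claim a direct effect.

Three days of infection could also change hepatocyte survival or leave different material in the medium. To mimic suppression, this would have to impair NK cells appreciably within six hours. That is unlikely with comparable monolayers, a matched mock inoculum and fresh medium at coculture. Brefeldin A limits cytokine cross-talk after the first hour, but does so in both arms, making this mainly a test of rapid effects.

The design can therefore proceed. Run all six conditions together for each preparation, confirming infection and hepatocyte viability in parallel wells. Keep Yac-1 numbers constant, include CD107a antibody from the start, preferably add monensin with the brefeldin, and gate live CD45-positive, CD3-negative, NKp46-positive cells. Report the medium values, subtract each from its own stimulated wells, and compare the four infected-minus-mock pairs. Lower Yac-1 responses with preserved PMA/ionomycin responses suggest impaired target recognition or proximal signalling. A fall with both stimuli, at unchanged NK viability, suggests broader hyporesponsiveness. Either supports reduced NK responses in infected cultures, while no fall argues only against suppression within this window.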